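Why might a hamster spend weeks in a cold room, under short days, without hibernating? Because you keep feeding it. Syrian hamsters respond strongly to food shortage, and with a full bowl they can take months to become torpid. Watch briefly, and you would underrate what the animal can do.

Now take two fluorescent calcium sensors that differ by one mutation. In plain buffer they perform much alike. Add magnesium, which cells contain and which raises one sensor's background more than the other's, and the mutation proves valuable. Each test conceals something by omitting the circumstance that brings it out.

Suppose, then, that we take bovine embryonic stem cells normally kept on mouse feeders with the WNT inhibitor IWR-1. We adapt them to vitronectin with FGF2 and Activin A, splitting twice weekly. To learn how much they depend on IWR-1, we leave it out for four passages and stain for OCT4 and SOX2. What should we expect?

Notice that we simplified the environment before asking, and a defence is idle once its adversary has gone. Vitronectin is our full bowl, or our plain buffer. The missing hunger or magnesium is probably WNT from the feeders. So we may see normal staining, and wrongly announce that bovine cells never need the inhibitor.

They do need it on feeders, but in this medium they can manage without it until WNT is switched on. Other laboratories' results are mixed, so check in two lines. Give them 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both, or neither, for four to five passages, with withdrawal on feeders alongside. Look for markers that survive with neither compound, vanish with the activator, and are preserved when IWR-1 accompanies it.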